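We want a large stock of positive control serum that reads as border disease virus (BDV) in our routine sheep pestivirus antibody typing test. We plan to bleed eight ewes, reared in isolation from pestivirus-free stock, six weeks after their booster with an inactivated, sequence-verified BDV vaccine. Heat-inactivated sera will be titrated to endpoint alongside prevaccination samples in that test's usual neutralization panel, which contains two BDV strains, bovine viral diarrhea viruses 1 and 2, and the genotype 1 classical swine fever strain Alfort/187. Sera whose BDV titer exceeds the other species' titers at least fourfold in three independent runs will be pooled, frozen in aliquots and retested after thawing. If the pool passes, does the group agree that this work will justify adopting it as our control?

Pestiviruses cross-neutralize, so your ewes will probably have some titer against the bovine viruses and Alfort/187, and an occasional BDV strain could raise antibodies that discriminate poorly. However, you are measuring that directly, in the very panel the control will serve. A serum reading 512 against BDV and 256 against Alfort/187 would simply be excluded. Cross-reaction, like a weak response to an inactivated vaccine, could reduce your yield, but would not undermine a pool that passed. Previous exposure is also well covered by the isolated stock and prevaccination samples.

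Could a serum pass by luck? Neutralization endpoints commonly wander by about one twofold step, and your threshold is two steps. If the difference between two titers has a standard deviation of one to one and a half steps, a serum with no real preference might pass a single run one time in ten. Passing three independent runs would happen around once in a thousand, which is negligible across eight ewes.

Pooling should preserve the margin, because neutralizing activities roughly average by volume. Equal parts of a serum reading 1,024 against BDV and 128 against another species, and one reading 256 and 64, give about 640 and 96, nearly a sevenfold difference. More generally, if every contribution is at least fourfold higher against a given BDV strain, so is their sum. Antibodies tolerate freezing well, and a modest general loss would lower all the titers together while leaving the ratios intact. Your retest after thawing checks both steps on the finished material.

That leaves whether vaccine serum resembles serum from infected sheep closely enough. It may contain little antibody to nonstructural proteins, but neutralization depends chiefly on the envelope protein E2, and the control only has to read reliably as BDV in this test.

Yes, I agree, and with good confidence. If the pool passes, this work justifies adopting it as your positive control, so go ahead as planned.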